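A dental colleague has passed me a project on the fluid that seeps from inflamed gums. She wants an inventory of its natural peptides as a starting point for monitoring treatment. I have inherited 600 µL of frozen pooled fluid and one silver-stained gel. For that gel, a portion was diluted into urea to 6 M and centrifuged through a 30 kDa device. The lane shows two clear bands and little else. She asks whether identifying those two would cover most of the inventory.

A lane like this arises through two selections: a peptide must first cross the filter, and then enough must be present to stain. Small size does not guarantee passage, since peptides may cling to retained proteins or the membrane. That mechanism is unproven, but in wound fluid urea alone does give fewer bands and identifications than urea supplemented with RapiGest or trifluoroacetic acid (TFA). Identifying her two bands, or even the entire filtrate, could therefore miss much of the inventory.

I do not know whether gum fluid behaves the same way, so my first task is a fresh extraction with and without additives.

I will set out three tubes holding 100 µL of the pool and 300 µL of newly prepared 8 M urea in 10 mM Tris, pH 7.4. One stays plain, one includes 0.05% RapiGest at final concentration, and one includes 0.1% TFA. They will incubate for 30 minutes at room temperature before touching a membrane.

Each then goes onto a 30 kDa regenerated cellulose filter, prerinsed with buffer, for 30 minutes at 14,000 g. I will chase with 100 µL of the same extraction buffer and keep both fractions together. On a 10–20% Tricine gel, I will compare roughly 22 µL of each with 1 µL of unfiltered fluid by silver staining. A richer additive lane would mean that her two bands reflected limited extraction.

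I will then take 80 µL per condition, acidify with 5 µL of 10% formic acid, and desalt on StageTips for LC-MS/MS without digestion. The search needs nonspecific cleavage, variable methionine oxidation and deamidation, and a 1% false discovery rate. Unique peptide count will decide the buffer, because counting proteins can mask differences.

The remaining fluid will cover repeat preparations, including one shared between two filters, with repeat injections before I call anything absent. Today I can tell her only that urea alone recovered two clear bands.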